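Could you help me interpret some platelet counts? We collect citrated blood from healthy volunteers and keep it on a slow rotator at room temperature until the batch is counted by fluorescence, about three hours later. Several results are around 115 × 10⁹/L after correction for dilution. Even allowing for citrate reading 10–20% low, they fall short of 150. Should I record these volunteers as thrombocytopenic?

Their counts are probably normal. Gentle rotation clumps platelets in citrate, roughly doubling the three-hour loss to about 30%, so your allowance is too small. Divide each dilution-corrected result by 0.70, which turns 115 into about 165. Record the measured value and mark the estimate as approximate, because individuals vary widely. Then confirm with fresh blood counted promptly.

Next time, use EDTA, which barely changes on a rotator, unless it clumps that volunteer's platelets. Magnesium sulfate helps only if it stands upright and still, since rotated it loses about as much as citrate.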